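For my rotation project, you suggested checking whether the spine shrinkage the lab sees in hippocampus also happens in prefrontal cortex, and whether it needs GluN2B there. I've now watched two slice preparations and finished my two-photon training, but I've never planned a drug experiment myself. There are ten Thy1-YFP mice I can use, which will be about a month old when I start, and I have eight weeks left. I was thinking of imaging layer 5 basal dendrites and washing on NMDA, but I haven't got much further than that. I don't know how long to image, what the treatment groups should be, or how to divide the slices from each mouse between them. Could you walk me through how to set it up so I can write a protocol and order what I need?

I'd run four groups, randomly assigning one slice per mouse to each: vehicle, NMDA, NMDA plus conantokin-G, and conantokin-G alone. Order both drugs and D-AP5. Conantokin-G blocks GluN2B's glutamate site. Hippocampal shrinkage needs agonist binding there but no ion flow, so the usual allosteric blocker, Ro 25-6981, could give a false negative.

- Cut 300 µm coronal slices, recover for an hour, and image at 30 to 32 °C.
- Take stacks every five minutes, covering 15 minutes of baseline, three minutes of 20 µM NMDA, and an hour of washout.
- Preincubate with 2 µM conantokin-G for 40 minutes and keep it present. On spare slices, check that 50 µM AP5 prevents shrinkage.
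- Pilot with two mice, including hippocampus as a positive control for shrinkage and its block, since cortex may differ. Reduce NMDA if dendrites bead, or magnesium if nothing shrinks.

Run the other eight over four weeks, leaving two for analysis. Measure spine brightness relative to the shaft while blinded, counting mice as your replicates. Conantokin-G's selectivity is uncertain, so a block would eventually need genetic confirmation.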